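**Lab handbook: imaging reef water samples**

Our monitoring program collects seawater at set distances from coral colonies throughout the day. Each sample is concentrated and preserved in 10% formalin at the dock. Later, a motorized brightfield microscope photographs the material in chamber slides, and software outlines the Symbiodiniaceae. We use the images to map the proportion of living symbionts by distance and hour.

Stain the preserved concentrates with trypan blue before imaging, because outlines cannot reveal intact dead cells.

1. Run fixed healthy and heat-killed symbionts first, stored like the samples. Support for this method is limited, so confirm that their colors separate.
2. Apply dye at 0.16% final concentration for five minutes. Cells fixed alive reportedly resist brief staining despite the formalin, while those dead beforehand turn blue.
3. Photograph promptly in color, so that dye exposure stays consistent.
4. Report brown/(brown + blue), since golden-brown cells represent those alive at fixation.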